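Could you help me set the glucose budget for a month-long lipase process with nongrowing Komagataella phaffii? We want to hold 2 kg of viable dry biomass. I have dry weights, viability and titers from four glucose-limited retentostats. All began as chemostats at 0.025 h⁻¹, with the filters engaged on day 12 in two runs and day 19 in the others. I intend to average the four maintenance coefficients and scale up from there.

Keep the two pairs separate, because their average may describe neither process. Volume changes equal dilution rate times hours, so your cultures had about seven and eleven before retention. Both satisfy the usual steady-state rule, but an extra week in a slow chemostat can roughly double later maintenance and reduce viability and biomass yield.

Fit each biomass curve using qS = μ/YXS + mS + qP/YPS. Here qS and qP are glucose uptake and production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum biomass and product yields. Account for death, since the filter retains dead cells.

Budget from the day-12 pair. At zero growth, with rates in g per g per hour, you need 2,000 × (mS + qP/YPS) grams of glucose hourly. Then specify that production cultures switch at about seven volume changes, with steady state confirmed. If a delay doubled maintenance, that feed might support only about half your cells.

The evidence is narrow and gives no safe cutoff, so compare your pairs before allowing later switches.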